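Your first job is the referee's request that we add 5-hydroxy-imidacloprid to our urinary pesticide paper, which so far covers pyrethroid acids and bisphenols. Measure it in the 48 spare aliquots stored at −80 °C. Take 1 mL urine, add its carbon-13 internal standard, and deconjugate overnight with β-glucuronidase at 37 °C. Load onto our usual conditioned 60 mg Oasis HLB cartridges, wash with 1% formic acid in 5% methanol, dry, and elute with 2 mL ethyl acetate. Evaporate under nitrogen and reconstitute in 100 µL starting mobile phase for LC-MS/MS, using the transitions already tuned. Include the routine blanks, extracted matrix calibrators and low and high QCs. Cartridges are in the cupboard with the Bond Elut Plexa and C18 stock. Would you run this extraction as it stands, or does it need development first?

5-Hydroxy-imidacloprid is more polar than the pyrethroid acids and bisphenols, so the first concern is loss during loading or washing. HLB retains moderately polar aromatic compounds well, however, and 1 mL of urine is a modest load for 60 mg. The metabolite is only very weakly basic and should remain largely neutral in 1% formic acid, while 5% methanol is a weak wash. Neither Plexa nor C18 offers an evident advantage.

Elution could be incomplete if ethyl acetate were a poor solvent for it, but this solvent is well suited to neutral neonicotinoids, and 2 mL represents many bed volumes on a dried cartridge. Dehydration to imidacloprid olefin is chemically possible, yet a brief formic acid wash followed by drying and nitrogen evaporation is mild treatment, and the hydrolysis is enzymatic. The carbon-13 standard, added at the outset, should track any modest loss through all these steps.

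The study urines will differ from the calibrator matrix in salts and other components that suppress ionization, especially after tenfold concentration. The coeluting labelled standard should correct for that in each sample. They may also contain conjugated metabolite, whereas spiked calibrators and QCs contain the free compound, so good QCs do not prove complete hydrolysis. Still, overnight β-glucuronidase is the normal treatment for an O-glucuronide, and nothing stated suggests resistance. Background analyte in the calibrator urine would be revealed by the routine blanks and calibration intercept, while inadequate sensitivity would show at the low QC.

None of these concerns justifies a separate development campaign. The extraction should be run as it stands, with the planned blanks, calibrators and QCs determining batch acceptance. Confidence that it will perform adequately is fairly high, although the number of quantifiable samples will depend on the donors' exposure.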